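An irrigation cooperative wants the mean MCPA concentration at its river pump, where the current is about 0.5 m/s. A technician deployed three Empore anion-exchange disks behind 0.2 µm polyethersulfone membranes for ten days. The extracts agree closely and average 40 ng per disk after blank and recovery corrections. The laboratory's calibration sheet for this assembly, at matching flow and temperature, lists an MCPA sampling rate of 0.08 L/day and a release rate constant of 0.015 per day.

The calculation follows from a balance between herbicide entering and leaving the disk.

1. Let C be the water concentration, M the accumulated mass, Rs the sampling rate and k the release rate constant. Herbicide enters at Rs × C and leaves at k × M, giving dM/dt = Rs × C − k × M.

2. This balance assumes that the disk stays physically sound. Bare disks in rapid water may begin to fail after roughly a week, although the timing is not well established, and so they are kept for screens of one to four days. These disks were behind membranes, and covered disks can be expected to last ten days. The assumption is reasonable here.

3. For an initially clean disk at steady concentration, integration gives M(t) = M∞(1 − exp(−kt)), where M∞ = Rs × C/k. Setting M to half of M∞ gives a half-time of ln(2)/k.

4. Uptake is conventionally treated as linear up to that half-time. For some herbicides it is only six days, even with a membrane. Here it is 0.693/0.015, or about 46 days, so the ten-day exposure lies well inside the linear window.

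5. Within that window, the release term is small and dM/dt is approximately Rs × C. Integrating over the exposure shows that M is approximately Rs × t multiplied by the time-weighted mean concentration, even when C varies. The mean is therefore M/(Rs × t).

6. Each disk effectively sampled 0.08 L/day × 10 days, or 0.8 L. Dividing 40 ng by 0.8 L gives 50 ng/L.

The usual calculation stands. The technician should report a ten-day mean of about 50 ng/L, together with the spread among replicates and the routine record of disk condition. There is no reason to shorten or repeat the deployment.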